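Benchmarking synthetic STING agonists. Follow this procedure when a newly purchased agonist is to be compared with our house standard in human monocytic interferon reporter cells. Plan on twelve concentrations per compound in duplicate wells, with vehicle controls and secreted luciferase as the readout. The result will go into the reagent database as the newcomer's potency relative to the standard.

1. Read the entire titration at both 8 and 24 hours. One endpoint conceals any drift, and diABZI-3's edge over SR-717 in THP-1 cells increases around 70-fold over those hours.
2. Space the twelve concentrations to keep both plateaus despite a 100-fold shift, adding more if necessary. Fits need both ends.
3. Calculate R = EC50(standard) / EC50(newcomer) per reading. Compare log R across three independent runs to distinguish movement from noise.
4. If R changes, read later to look for stabilization, then examine onset. For diABZI-3, slower activation is the leading candidate for a contributing cause, although prolonged exposure or signaling could add to it.
5. Try tracking STING phosphorylation for 0.5–6 hours at each EC80, noting the reading that defined it, so that effects are matched. At equally effective doses diABZI-3 peaks about an hour behind SR-717, perhaps through a partly inhibited STING assembly, perhaps through sluggish uptake or binding at low concentration.
6. Enter each ratio with its hour. If only one reading is obtainable, mark the entry as resting on that time alone.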